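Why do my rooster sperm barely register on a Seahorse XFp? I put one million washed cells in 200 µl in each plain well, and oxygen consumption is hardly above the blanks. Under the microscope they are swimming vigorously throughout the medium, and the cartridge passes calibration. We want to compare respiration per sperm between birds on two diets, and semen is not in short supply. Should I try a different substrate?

Try more cells first. During a measurement, the probe traps about 2 µl at the bottom of the well. With your sperm spread through 200 µl, it is reading only about 10,000 of them.

Run duplicate wells at three, six and nine million. The reference point is eight million for free-swimming mouse sperm, but that figure is not validated for roosters. You need not assume that such crowding causes hypoxia or that the cells must be glued down, because mixing can replace the oxygen consumed during each reading.

Use a two-minute mix, a one-minute wait and a three-minute measurement, ignoring the first two cycles. Pick a load that clearly exceeds the blanks and gives steady rates. Raw oxygen should return to its starting level every cycle. If it does not, lengthen the mixing or reduce the load.

When the run ends, mix and count 10 µl per well. Respiration per sperm equals the measured rate divided by (sperm per µl × 2 µl). Dividing by everything you loaded gives an answer about 100-fold too low. Watch for settling too, since it biases the corrected rate upward.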